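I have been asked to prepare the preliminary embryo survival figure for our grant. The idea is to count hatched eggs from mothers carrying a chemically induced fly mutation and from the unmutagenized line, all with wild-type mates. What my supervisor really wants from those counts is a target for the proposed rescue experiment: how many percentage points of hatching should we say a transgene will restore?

Unmutagenized flies can hatch badly: one Zuker bw; st parent manages about half, against over four-fifths for partly outcrossed balancer heterozygotes. My target could swing by 30 points, so I need both controls. Where do that parent's eggs fail? My best guess is at or before cycle 1, whether unfertilized or arrested. If my controls disagree, I will stage timed embryos with and without eggs that have not completed that cycle. This may reveal a later mutant delay, but it drops earlier effects and cannot size the mutation's hatching cost. In that event I will show both baselines and promise no number.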